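A rule built on one class makes other classes seem more like it than they are. When a cuff stops forearm blood flow, time-domain optical instruments can report oxygen falling much more slowly than continuous-wave ones, possibly because they treat scattering differently. Borrowed expectations can make a sound cuff seem faulty.

Similarly, sex can be assigned from relative X-chromosome sequencing coverage, but sheep mapped to the Oar_v4.0 reference score low, possibly because it is incomplete. Human cutoffs then leave ordinary ewes unassigned.

**Exercise**

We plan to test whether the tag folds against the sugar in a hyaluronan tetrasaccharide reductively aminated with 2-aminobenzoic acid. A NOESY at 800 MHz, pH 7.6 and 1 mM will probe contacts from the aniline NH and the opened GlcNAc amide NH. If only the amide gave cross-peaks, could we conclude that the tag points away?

**Solution**

Reading an absence assumes that the signal was detectable, an expectation that here comes from other compounds and inherits their behaviour. Generic exchange rates favour pH 7.5 to 8, but are borrowed like the oxygen slope and the cutoffs. The aniline NH probably still exchanges by protonation there, so a close contact could pass for a distant one.

The conclusion would be premature. For this one compound, the reported optimum for both protons is pH 9.4, where generic rates would have erased the amide. Screen 1D spectra from pH 6 to about 10, closely above 8.5, and repeat the NOESY where the weaker NH is best. Apply the resulting fold near neutrality only if proton and carbon shifts match those at pH 6.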